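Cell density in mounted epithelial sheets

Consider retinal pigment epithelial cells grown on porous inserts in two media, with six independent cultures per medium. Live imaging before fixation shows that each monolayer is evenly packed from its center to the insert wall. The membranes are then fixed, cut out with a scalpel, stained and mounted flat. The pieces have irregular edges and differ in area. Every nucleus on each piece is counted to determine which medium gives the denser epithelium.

Unequal trimming distorts a density comparison when the discarded tissue differs from the tissue retained. In a dissected neural retina, for example, ganglion cells are sparse at the margin, so removing more margin raises the average. Such specimens must be aligned on the optic disc and compared over a region present in them all.

These cultures, however, were evenly packed right to the wall before they were cut. Removing a tenth of a membrane removes about a tenth of its cells and leaves their ratio unchanged. Each piece represents its culture whatever its outline, and restricting the analysis to a shared region would offer no advantage.

The ordinary calculation is therefore appropriate. Outline the countable monolayer, omit any folded or blade-damaged strip from both the count and the area, and divide nuclei by square millimeters. Compare the media with a two-sample test, treating each independent culture as one observation, and give the mean difference and its confidence interval. Raw totals should not be compared, because they still depend on the size of the piece.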